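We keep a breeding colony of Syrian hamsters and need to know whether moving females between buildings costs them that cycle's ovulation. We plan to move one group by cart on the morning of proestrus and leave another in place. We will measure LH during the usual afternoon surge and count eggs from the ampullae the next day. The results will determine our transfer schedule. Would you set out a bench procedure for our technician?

Build the procedure around examining the full length of each apparently empty oviduct. The ampulla is only a temporary stop for eggs. Should the move bring ovulation forward, you could see no afternoon surge, find nothing in the ampulla, and wrongly conclude that no eggs were shed. This appears to happen in some stressed mice, but the evidence is sparse, and you will need to check whether it applies to hamsters.

First, set the collection time from your own colony's LH peak. Start with the mouse interval of 16 to 17 hours afterward, and make sure that unmoved females collected alongside have distended ampullae with eggs in cumulus.

Second, have the technician excise both oviducts uncut, leaving the ovary and the tip of the uterine horn attached, and put them in buffered saline under a dissecting microscope. Distended ampullae can simply be punctured for counting.

Third, and most importantly, any tube with a slack or empty ampulla must be opened completely with fine needles. Provide an outline of the oviduct on which to mark where eggs lay, how many there were, and any damage.

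Fourth, sort the females by those drawings. Eggs in the ampulla imply roughly normal timing, whereas eggs nearer the uterus point to early release. If both tubes are empty after a complete search, record that ovulation was undetected at collection, since it could still have been delayed.

Finally, judge LH on its own, using a cutoff such as the mean plus three standard deviations of proestrous morning values from undisturbed females. Tabulate those calls against the three ovulation categories and retain any mismatches. Vaginal signs cannot substitute for finding eggs.

If eggs turn up low in the tract, dissect another moved group earlier to confirm the timing before revising your schedule. Their location alone will not tell you what triggered their release.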